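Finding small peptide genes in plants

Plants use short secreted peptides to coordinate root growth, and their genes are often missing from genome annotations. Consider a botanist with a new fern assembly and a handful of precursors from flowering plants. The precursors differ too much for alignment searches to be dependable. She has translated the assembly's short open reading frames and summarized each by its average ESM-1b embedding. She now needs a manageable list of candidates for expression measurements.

An averaged embedding has a magnitude as well as a direction, and cosine similarity uses only the direction. A genome supplies a vast number of unrelated sequences, some of which point almost the same way as a query. These can crowd a real relative off the shortlist for every query tried. Magnitude may help tell them apart, although this explanation remains a hypothesis.

Keep the vectors as they are after averaging. For precursor q and candidate x, add the absolute differences across all coordinates, d = Σ|qᵢ − xᵢ|, and read the list from the lowest value upward. This is the Manhattan distance. Euclidean distance behaves similarly, provided the vectors have not been scaled to unit length, which would restore the cosine order. Give priority to candidates near the top for several precursors, and repeat any fruitless cosine search this way.

The advice rests on limited work with bacterial microcins, and findings elsewhere are inconsistent. For plants, choose the metric by checking that known precursors recover one another, self-matches aside, in the top five against the complete genomic background.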